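Skimming, I would have said that soaking a rat eye in formalin must wash out any drug in it. Actually, brief fixation makes the layers easier to separate and loses little of the tested drugs from pigmented eyes. Nobody knows why, and albino tissue loses more.

Likewise, a detergent gel ought to strip DNA from lightly fixed p53 protein, since the fixative barely reacts with duplex DNA. Yet labelled DNA travels with the protein, whether bonded or trapped. Both measurements could be abandoned over a loss that nobody checked.

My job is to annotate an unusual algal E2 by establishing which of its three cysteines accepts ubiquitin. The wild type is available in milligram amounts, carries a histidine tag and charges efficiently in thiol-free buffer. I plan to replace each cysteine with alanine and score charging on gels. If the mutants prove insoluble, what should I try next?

I chose an indirect route because I expected the direct one to destroy its own evidence. That expectation undervalues plentiful signals, which can suffer losses and still register. My formalin is the boiling and digestion, and my drug is the diglycine left on cysteine. The chemistry is unrelated, but making more mutants could similarly waste an available answer.

I'll try ordinary LC-MS/MS on the wild type, since abundant thioesters, like serine esters, can remain identifiable after boiling and in-gel trypsin digestion. Omitting DTT and iodoacetamide, I'll search for 114.0429 Da, with a known charged E2, its active-site serine mutant and no-ATP controls alongside. If only my enzyme gives nothing, lability remains possible, and I'll test room-temperature SDS denaturation and a short pH 5 digest.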